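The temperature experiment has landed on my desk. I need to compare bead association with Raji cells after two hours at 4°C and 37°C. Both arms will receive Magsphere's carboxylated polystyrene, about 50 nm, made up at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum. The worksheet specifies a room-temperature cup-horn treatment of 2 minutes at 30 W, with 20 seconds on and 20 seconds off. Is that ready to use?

I remember that a cup-horn makes Magsphere's 50 nm aminated beads aggregate in this medium, which would change the size of the objects my cells encounter. My bottle, though, contains the carboxylated product. Those beads remain mostly single after sonication under exactly the conditions on the worksheet, and they change little over a full day. Neither arm includes aminated beads, so there is nothing to revise. I will sonicate one batch as written, divide it between the cold and warm cultures, and run the experiment.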